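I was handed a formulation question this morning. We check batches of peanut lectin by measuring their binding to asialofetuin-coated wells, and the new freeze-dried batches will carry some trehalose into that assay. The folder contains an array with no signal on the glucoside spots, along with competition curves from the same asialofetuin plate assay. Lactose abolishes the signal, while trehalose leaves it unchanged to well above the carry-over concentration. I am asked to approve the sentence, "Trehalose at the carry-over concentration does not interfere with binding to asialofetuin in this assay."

My first thought is to ask what these negatives could be missing. A lectin can have a separate pocket that takes only free sugar, for instance by burying the anomeric hydroxyl. Tethered sugars cannot enter it, and a sugar sitting there need not compete with the reporter. If I had to certify that a sugar does not bind the protein anywhere, I would want calorimetry in solution first.

But the sentence I am signing concerns binding to asialofetuin, and asialofetuin is the reporter in the competition curves. Those curves measure exactly the effect in question. Whatever trehalose might do elsewhere on the protein, it leaves this signal alone. I do not need the array for the argument, and I have no reason to book the calorimeter.

So I will read the curves in the ordinary way. Lactose shows that the assay can detect inhibition, and the trehalose series covers the concentration that will reach the wells. I will attach both curves, record the range tested, and approve the sentence as written.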